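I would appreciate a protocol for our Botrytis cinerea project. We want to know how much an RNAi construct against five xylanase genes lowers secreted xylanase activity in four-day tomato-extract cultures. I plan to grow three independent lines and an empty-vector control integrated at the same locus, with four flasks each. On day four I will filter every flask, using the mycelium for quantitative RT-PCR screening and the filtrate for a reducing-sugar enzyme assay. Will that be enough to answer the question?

It will. Culture screening misleads when the phenotype is scored under other conditions: in Botrytis, a construct that turns down five xylanases in tomato extract turns down only three in tomato leaves, where two climb beyond wild-type levels. You will take RNA and enzyme from one flask on one day. Whatever drives that difference, your transcripts and your phenotype share both medium and age, so the ordinary screen is sufficient.

1. Inoculate all sixteen flasks equally and incubate them together. Your same-locus control accounts for effects of the insertion site.

2. Filter on day four. Record the biomass, freeze mycelium promptly for RNA, and keep the matching filtrate cold.

3. Run quantitative RT-PCR for each of the five genes. Place primers outside the fragments in the construct so that its own transcript is not counted, and include stable fungal reference genes.

4. Take each target's quantification cycle (Cq) and subtract the mean reference Cq to obtain ΔCq. Subtract the control's mean ΔCq to obtain ΔΔCq. When amplification is close to 100% efficient, the fraction of expression remaining is 2^(−ΔΔCq). List five values for each line, because averaging across genes can disguise one that is high.

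5. Assay the filtrates within the linear range, subtracting blanks for sugars already present in the medium. Normalize activity to biomass and express it as a percentage of the control. Incubating filtrate with xylan in the assay tube does not introduce a second growth condition, because the fungus has been removed.

6. Compare the independent lines and require them to agree. A modest drop in activity is compatible with real silencing, as Botrytis can keep over half its xylanase activity when all five transcripts are reduced.

Run the experiment as designed, and report the activity change alongside the five transcript values as the construct's effect in four-day tomato-extract culture.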